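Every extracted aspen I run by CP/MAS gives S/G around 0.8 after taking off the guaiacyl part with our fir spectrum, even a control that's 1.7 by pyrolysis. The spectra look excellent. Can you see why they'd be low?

Most likely the subtraction is removing real syringyl, which can roughly halve S/G, however good the spectrum. Fir has its own 153 ppm shoulder, which aspen guaiacyl probably doesn't match. Scaling to 146 to 148 ppm also removes free phenolic syringyl, which resonates there.

Try peak fitting instead, checking it on your control first because it may not work everywhere. Fit pseudo-Voigt peaks near 153 ppm (S) and 148.5 and 146.5 ppm (G), plus overlapping neighbours. Then lock positions, widths and shapes, varying only amplitudes between samples. Divide the S area by the summed G areas, without carbon-count correction.

If that doesn't explain it, try contact times from 0.5 to 5 ms, since these nonprotonated carbons polarise slowly, and use matched settings, usually around 2 ms.

Don't tune the result to 1.7, because pyrolysis can favour syringyl. For routine comparisons, check against several hardwoods spanning a range of S/G by HSQC or pyrolysis. If you need small differences, use gel-state HSQC.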